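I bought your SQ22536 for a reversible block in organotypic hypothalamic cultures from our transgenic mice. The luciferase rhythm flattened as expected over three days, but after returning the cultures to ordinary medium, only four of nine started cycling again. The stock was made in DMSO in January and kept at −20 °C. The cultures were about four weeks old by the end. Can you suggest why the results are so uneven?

My best bet is that the cultures differed in health by four weeks, and the weaker ones could not resynchronise after the block. Incomplete washout comes next, since drug lingers in the membrane insert and the medium beneath it. The stock evidently still works, so its age is an unlikely explanation.

Compare raw counts and pretreatment amplitudes between the two groups. If the five failures still glow well above background, wash them three times for ten minutes in warm medium, then move them to new dishes with fresh medium and 100 µM luciferin. Recovery suggests carryover. If they are still flat after three days, give 10 µM forskolin for an hour and wash it out. A returning rhythm suggests the cells were viable but desynchronised or stalled.

If counts stay near background despite fresh luciferin, the tissue has probably died. Check for drying or a leaking seal, and confirm with propidium iodide.

Next time, start treatment after about a week in culture, using only slices with at least three clear cycles. Use the lowest effective dose from fresh aliquots, shorten exposure to 48 hours, and keep DMSO near 0.1% if solubility allows. Include vehicle controls of the same age with identical washes. If those also fail, culture conditions are responsible. Match the anatomical level too, because hypothalamic slices containing little SCN damp readily.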